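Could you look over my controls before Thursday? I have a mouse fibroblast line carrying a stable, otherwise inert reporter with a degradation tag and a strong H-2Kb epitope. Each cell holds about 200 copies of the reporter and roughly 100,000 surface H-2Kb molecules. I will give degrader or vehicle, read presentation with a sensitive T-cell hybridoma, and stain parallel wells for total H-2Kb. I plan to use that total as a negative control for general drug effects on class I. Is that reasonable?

Yes, keep that control. It becomes misleading when a degrader rapidly destroys a large store of protein with a strong epitope. Suitable peptides can limit how much class I reaches the surface, so such a burst can raise the presenting allotype's total as part of the intended effect.

Your cells have no such store. Even if all 200 reporter molecules yielded a surface complex, they would add only 0.2% to the H-2Kb pool, and real processing is far less efficient. T cells can respond to very few complexes, but total staining will not register them.

Go ahead as follows.

1. Sample degrader and vehicle wells from about 30 minutes to a day, since presentation may peak early, and confirm reporter loss.
2. Wash and lightly fix the cells before adding the hybridoma, so that each sample represents its time point.
3. Subtract the response to matching parental cells, then compare degrader with vehicle.
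4. Expect total H-2Kb to stay flat.

If that total shifts reproducibly, investigate the compound or the staining, because reporter peptides cannot account for it.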